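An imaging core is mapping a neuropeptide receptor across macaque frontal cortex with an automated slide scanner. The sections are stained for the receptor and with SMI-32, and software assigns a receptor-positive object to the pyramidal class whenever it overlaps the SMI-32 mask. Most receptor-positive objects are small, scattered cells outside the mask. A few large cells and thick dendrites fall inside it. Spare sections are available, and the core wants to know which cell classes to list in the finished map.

The telling detail is that the overlap is confined to a few large cells and their processes. To see why this matters, consider what fills the mask. SMI-32 binds nonphosphorylated neurofilament H in a subset of pyramidal neurons, but also in some large multipolar neurons that are probably interneurons.

Let P and M be the numbers of SMI-32-positive pyramidal and multipolar cells, and let p and m be the fractions of each that carry the receptor. The pyramidal share of double-labeled cells is then pP / (pP + mM). If p is zero, that share is zero, however much P exceeds M. A size filter cannot help, since SMI-32 staining rises with cell size, and antibody controls will pass because the binding is real. The core therefore needs evidence from outside the mask.

1. Survey all receptor-positive cells. If most are multipolar and obvious pyramids are negative, suspect that p is near zero.
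2. Reimage the overlaps as confocal stacks and follow each dendrite to its soma. Require a pyramidal soma with a dominant apical dendrite aimed at the pia. Several comparable radiating dendrites mean multipolar, and detached processes stay unclassified.
3. Stain spare sections from the same area for the receptor and neurogranin. True pyramidal expression should reappear.
4. Hold the receptor antibody and protocol constant. If either must change, confirm that the large cells are still visible, since faint staining hides overlap.
5. Test GAD67 and parvalbumin, ideally alongside SMI-32. Absent somatic GAD67 is inconclusive.

Steps 2 and 3 decide the label. Until then, list "large SMI-32-positive neurons of undetermined type," and avoid even "putatively pyramidal." Afterward, write "pyramidal" if both support it, "multipolar neurons, probably interneurons" if both oppose it, and "unresolved" if they conflict. "GABAergic" requires direct labeling. Evidence for these multipolar cells is limited and qualitative, so M cannot be assumed and subtracted.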